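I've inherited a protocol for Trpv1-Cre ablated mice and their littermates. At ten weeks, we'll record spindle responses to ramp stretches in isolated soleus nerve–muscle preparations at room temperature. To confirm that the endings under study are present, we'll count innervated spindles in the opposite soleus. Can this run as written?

A supposedly selective label can include bystanders, as when resident mouse bacteria share an inoculated strain's sequence type and are mistaken for it. Here, embryonic Trpv1 expression brings in back-muscle proprioceptors that contact the median motor column. They differ from limb proprioceptors, so claiming general sparing would require thoracic ganglia, back muscle and median column counts.

A leg check misleads when it stands in for other muscles. Ours stands for soleus, the very muscle we're recording, with the trunk and spinal cord disconnected. We are already sampling by muscle target.

I'll run it unchanged, staining for VGLUT1 and neurofilament, comparing absolute spindle numbers with littermates, and reporting the result for soleus.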